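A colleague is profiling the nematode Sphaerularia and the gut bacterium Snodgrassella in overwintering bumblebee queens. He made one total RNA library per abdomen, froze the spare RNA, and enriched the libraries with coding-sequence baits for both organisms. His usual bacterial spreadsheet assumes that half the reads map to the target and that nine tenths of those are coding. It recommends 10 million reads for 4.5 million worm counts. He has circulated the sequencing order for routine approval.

The order should wait, because the spreadsheet applies a bacterial coding fraction to a eukaryote. Nine tenths is reasonable for Snodgrassella. For a worm captured from total RNA, he should budget on two or three tenths, as multimapping rRNA can persist through capture. The target-mapped share may also fall in lightly infected queens. If it were a quarter, with a fifth of that coding, his order would deliver just 500,000 counts.

First, he should return to the frozen RNA and make poly(A)-selected libraries for worm capture, which should make about half the worm-mapped reads countable. The total RNA libraries remain right for the bacterium. They should serve for the worm only if too little RNA remains or he needs untailed transcripts.

Second, he should confirm that the baits were designed from his counting annotation, as unbaited genes will largely vanish. He should compare the baits with target and bee rRNA and stop counting any gene that overlaps rRNA. This may not eliminate the carryover, whose source is uncertain.

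Third, he should redo the budget as counts wanted / (target-mapped fraction × coding fraction). The worm's coding term is 0.45-0.55 with selection or 0.2-0.3 without, using the lower values for light infections. With selection, 4.5 million / (0.5 × 0.45) is 20 million reads. Without it, 4.5 million / (0.25 × 0.20) is 90 million. Either needs headroom for duplicates.

Fourth, he should test these assumptions, since support is limited and not every lab sees this problem. Before rebuilding the whole set, he can sequence the least infected queen shallowly and align to bee, worm and bacterium together. He should tabulate target-mapped, coding, multimapping and rRNA fractions without a unique-read filter, which would hide repeated rRNA. Those numbers should determine the depth, and dominant rRNA would favor rebuilding.

Finally, he should downsample the full run to see whether gene discovery has flattened.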